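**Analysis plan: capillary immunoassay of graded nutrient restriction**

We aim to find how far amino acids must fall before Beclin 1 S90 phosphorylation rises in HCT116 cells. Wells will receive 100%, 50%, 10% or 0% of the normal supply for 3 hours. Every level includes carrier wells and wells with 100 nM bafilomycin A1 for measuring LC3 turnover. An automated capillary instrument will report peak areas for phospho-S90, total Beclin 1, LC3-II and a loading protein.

**Primary curve.** We will build the phosphorylation curve from carrier wells alone. For each well, P is the phospho-S90 area divided by the total Beclin 1 area. The response at each level is P(level)/P(100%).

**Rationale.** Averaging carrier and inhibitor wells would assume that bafilomycin acts only downstream. At this exposure it can elevate phospho-S90 in fully nourished cells, which could flatten the curve and obscure mild restriction. The change occurs inside the cells, so capillary detection is as vulnerable as blotting.

**Drug controls.** At full supply, we will report P(bafilomycin)/P(carrier). A separate pair will first receive 5 mM N-acetylcysteine for 1 hour. Suppression of the drug-induced peak would point to reactive oxygen species. These wells stay out of the curve because antioxidants may alter autophagy. Neither the size nor the cause of the effect is firmly established, so both need checking here.

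**Flux.** At each level, we will subtract loading-normalized LC3-II in carrier wells from that in inhibitor wells. If drug-induced phosphorylation rivals that from complete withdrawal, we will seek a shorter exposure that still accumulates LC3-II.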